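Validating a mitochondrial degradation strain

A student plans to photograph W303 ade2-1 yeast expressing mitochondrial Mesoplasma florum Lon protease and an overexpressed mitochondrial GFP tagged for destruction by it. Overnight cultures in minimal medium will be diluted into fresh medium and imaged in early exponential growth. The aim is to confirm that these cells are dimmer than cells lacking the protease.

The customary morning dilution defeats this test. W303 ade2-1 depends on external adenine, and its tagged reporter is visibly depleted only as that supply is exhausted. Exponentially growing cells remain bright even when every component works.

Let the culture consume its adenine instead. Prepare 0.67% yeast nitrogen base without amino acids, with 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L each of the remaining standard amino acids and 7.6 mg/L para-aminobenzoic acid. Supply uracil where needed. Inoculate the test strain alongside protease-free and untagged controls, and shake at 180 rpm and 30°C for 16–18 hours. Image directly, using one exposure for all strains.

Under these conditions, the majority of cells with both tag and protease lose most of their green signal. Adenine starvation also produces a pigment visible through mCherry filters, which should not be mistaken for a red marker.

Reserve medium with 50 mg/L adenine for precultures intended to stay fluorescent, and score the strain from the undiluted overnight culture.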